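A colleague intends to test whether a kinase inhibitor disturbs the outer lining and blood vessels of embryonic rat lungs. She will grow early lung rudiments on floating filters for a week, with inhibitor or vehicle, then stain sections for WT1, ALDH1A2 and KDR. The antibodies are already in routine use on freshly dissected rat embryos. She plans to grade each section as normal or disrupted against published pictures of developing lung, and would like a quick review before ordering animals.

Most people would stain the whole experiment, call odd patterns in treated lungs a drug effect, and repeat the staining if the vehicle group looked odd too. That assumes a marker labels the same cells after culture as it does in the embryo.

In mouse, these three markers break that assumption. When E12.5 lungs spend six to eight days at an air-liquid interface in RPMI with 10% fetal calf serum, WT1, ALDH1A2 and KDR fail to reproduce their in vivo patterns even in controls, although all three work in uncultured E14.5 lungs. The evidence is visual, without measurements, and the cause is unknown. Whether rat lungs behave likewise is an open question, and success on fresh embryos cannot answer it.

I would ask her to do the following before grading any treated tissue.

1. Grow several independent vehicle explants for the full week.
2. Collect uncultured rat lungs at a stage comparable to mouse E14.5, and others near the explants' total age, meaning age at dissection plus days in culture. Process all of them identically.
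3. Stain everything in one run and score it blind. Include EMCN as a second endothelial candidate, using an antibody suitable for rat, since it keeps a near-normal pattern in the mouse explants.
4. If the younger uncultured lungs fail, fix the staining. If the older ones differ in the same way as the explants, suspect tissue age.
5. Retain only markers that label the expected structures in both vehicle explants and uncultured lungs.

The last step matters most, and it may leave her without a mesothelial marker. A shorter culture or an independent lineage label would be worth trying, though neither is a proven remedy. Unless she can reliably identify the lining in vehicle explants, she should study it in uncultured lungs or drop that end point. I recommend running this pilot before the inhibitor experiment.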